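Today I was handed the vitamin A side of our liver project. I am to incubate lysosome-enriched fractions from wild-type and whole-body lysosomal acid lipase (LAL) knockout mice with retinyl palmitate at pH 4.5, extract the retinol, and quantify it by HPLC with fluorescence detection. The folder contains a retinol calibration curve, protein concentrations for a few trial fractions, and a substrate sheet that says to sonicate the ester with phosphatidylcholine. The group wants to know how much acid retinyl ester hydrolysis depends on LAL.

I must get negatively charged phospholipid into the substrate before anything else. LAL needs it to work fully, and the other acid lipases in liver do not. With phosphatidylcholine (PC) alone, I could get similar retinol peaks from both genotypes and wrongly dismiss LAL. The same trap can leave knockout triglyceride hydrolysis at about the wild-type level. Better chromatography cannot help, because the trouble occurs in the incubation tube.

1. I will emulsify the ester with 45 µM PC/phosphatidylinositol, 3:1 by moles, plus 17 µM bis(monoacylglycero)phosphate. A parallel emulsion with 45 µM PC will favour the other enzymes. Both will contain the same amount of retinyl palmitate.
2. Working in dim light, I will sonicate the dried lipids in 100 mM sodium acetate (pH 4.5) and add 5% fatty-acid-free albumin.
3. I will check lysosomal enrichment in both genotypes, since the fatty knockout livers may have separated poorly.
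4. Each trial fraction will meet each emulsion with vehicle, 20 µM Lalistat 2 or 20 µM orlistat. I will use 50 µg protein, equal sample and substrate volumes, identical detergent, and one hour at 37 °C.
5. I will correct the retinol peaks using substrate-only and sample-only blanks. The rate that Lalistat removes is my LAL estimate, and the rest gets its own column in absolute units.
6. The genotype difference Δ and SD on the charged emulsion will set the full experiment at about 16(SD/Δ)² + 1 mice per group for 80% power.

I expect a wider gap with charged lipids, almost no Lalistat effect in knockouts, and strong inhibition by orlistat throughout. If totals match on PC, different enzymes could still be responsible, which Lalistat should reveal. Evidence on the size of the residual activity is sparse, so I will measure it here and will not extend it to cholesteryl esters.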